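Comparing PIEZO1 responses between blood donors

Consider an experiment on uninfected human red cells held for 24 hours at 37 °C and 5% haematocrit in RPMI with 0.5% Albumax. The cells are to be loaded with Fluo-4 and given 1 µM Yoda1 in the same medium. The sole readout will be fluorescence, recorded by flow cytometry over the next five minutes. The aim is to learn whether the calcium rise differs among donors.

A recording must last long enough for the measured event to occur. In this medium, that calls for 6- and 24-hour samples when the event is dehydration, because Yoda1 takes about 6 hours to cause detectable water loss. Here the only quantity sought is the calcium signal, which rises within minutes. The usual short recording is appropriate, and late hydration samples would add nothing to the comparison.

Load every donor's cells with dye in the same way, and keep the temperature, cell concentration and instrument settings constant. Include unloaded cells to establish background fluorescence. Record a baseline, add Yoda1, mix, and resume acquisition promptly, keeping that interval the same for all tubes. Treat a second aliquot with the same final concentration of DMSO to reveal any effect of solvent or handling.

Gate on single red cells and express their background-corrected fluorescence relative to baseline. Proceed with the five-minute recordings, and compare donors by the rise above their own vehicle controls.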